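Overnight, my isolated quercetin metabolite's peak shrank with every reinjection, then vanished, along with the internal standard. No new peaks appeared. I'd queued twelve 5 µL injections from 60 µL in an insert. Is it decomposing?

You most likely ran out of sample. Twelve 5 µL injections use the entire 60 µL, and the needle can't reach the last several microlitres. Some injection modes also consume extra sample, and solvent evaporates through a pierced septum, so the needle could have started drawing air well before the end. Losing the internal standard too, with no new peaks, fits that much better than decomposition.

Look at the insert, then plot the ratio of metabolite to internal standard across the runs. A steady ratio while both areas fall points to injection or detection. If plenty of liquid remains, check for a bubble in the tip and confirm the needle depth. Then inject fresh standard from a well-filled vial. If that is also weak, look for a blocked needle, a leak or lost detector response.

Only a ratio that falls while the peaks are still well measured would suggest real metabolite loss. In that case, use an amber vial at 4 °C with 0.1% formic acid, and enough methanol to keep it dissolved.

For the repeat, load 150 µL or inject 1 to 2 µL, ideally using separate capped vials for the late time points. Keep the old insert, because rinsing it with a little aqueous methanol may recover material dried on the walls.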